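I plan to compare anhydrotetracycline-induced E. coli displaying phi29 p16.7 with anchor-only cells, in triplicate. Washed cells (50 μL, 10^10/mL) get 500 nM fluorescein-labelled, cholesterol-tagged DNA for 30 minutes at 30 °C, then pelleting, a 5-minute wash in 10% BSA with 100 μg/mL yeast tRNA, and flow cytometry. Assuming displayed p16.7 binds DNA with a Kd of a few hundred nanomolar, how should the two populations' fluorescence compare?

At 500 nM, the DNA is somewhat above the assumed Kd, and you supply roughly 30,000 molecules per cell. Unless display is high enough to deplete the probe, roughly half or more of the accessible p16.7 sites should be occupied before washing.

Could cholesterol label both populations by itself? It would on mammalian cells, but intact E. coli presents tightly packed, negatively charged lipopolysaccharide, which resists hydrophobic insertion and repels DNA. The wash also contains about 1.5 mM albumin, a large sink for loosely associated cholesterol. To erase the difference, unaided insertion would have to overcome both obstacles and swamp protein-mediated capture. That is unlikely, and your anchor-only cells measure this background directly.

Some specific signal will be lost in the wash, since binding this weak exchanges quickly, although cholesterol may help retain DNA that p16.7 has already brought to the surface. The Kd alone therefore won't give you a fold difference. Expect the p16.7 population to be shifted to higher fluorescence, with anchor-only cells staying near background.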